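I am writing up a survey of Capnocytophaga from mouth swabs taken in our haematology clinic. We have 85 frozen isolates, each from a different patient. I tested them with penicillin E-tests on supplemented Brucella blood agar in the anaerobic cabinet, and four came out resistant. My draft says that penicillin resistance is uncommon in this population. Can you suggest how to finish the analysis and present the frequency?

A strip MIC arises where a growing lawn meets a gradient of drug diffusing through agar. With anaerobically grown Capnocytophaga, the penicillin reading tends to fall below the agar dilution value, so some resistant isolates pass as susceptible. Slow growth, hazy edges and drug decay might contribute, although none is a proven cause. You could be missing something like half the resistance, and a confidence interval will not account for that. The size is poorly established, so measure it in your collection.

First, and above all, retest the 81 susceptible isolates by agar dilution, or draw a random subset if that is too many. Include the four resistant ones, but remember that they cannot show what was overlooked.

Second, pour Brucella agar containing 5% sheep blood, hemin and vitamin K, with twofold penicillin concentrations on both sides of the breakpoint. Apply about 100,000 colony-forming units per spot, including reference strains. Read after 48 hours of anaerobic incubation, going longer only if the drug-free plates show poor growth. Classify both sets of MICs by one breakpoint.

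Third, compare the pairs. You want at least 90% within one doubling dilution and at least 90% in the same category. Note which mismatches simply sit on either side of the breakpoint.

Fourth, divide the false-susceptible count by the number resistant on agar dilution. This very major error rate should be no more than 3%. Dividing by 85 would flatter the strips.

Finally, publish the agar dilution frequency. If you sampled, estimate it as p + (1 − p)q. Here p is 4/85, provided all four confirm, and q is the resistant fraction of your susceptible subset. In that case, use 81q false-susceptibles and 4 + 81q resistant isolates for the error rate.

Should agar dilution be out of reach, nitrocefin offers a cross-check for beta-lactamase, though a negative does not rule out resistance. Give the strip count and interval, and replace "uncommon" with a statement that susceptible results were unconfirmed and the true frequency may be substantially higher.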